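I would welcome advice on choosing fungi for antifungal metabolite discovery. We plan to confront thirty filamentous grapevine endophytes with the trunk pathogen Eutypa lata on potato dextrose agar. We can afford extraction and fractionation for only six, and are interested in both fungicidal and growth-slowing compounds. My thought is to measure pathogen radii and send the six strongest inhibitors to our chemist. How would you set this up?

Measure recovery as well as radius. With the ash dieback fungus, moderately inhibitory antagonists can look alike while differing completely in whether the pathogen regrows. Treat that as something to check in Eutypa, which costs little.

Why might similar colonies have different fates? My best guess is that some neighbors only slow the hyphae, while others destroy them after they have spread.

1. Use at least two Eutypa strains and three plates per pairing, since loss of regrowth may be confined to one strain.
2. Grow each strain alone, against itself, and against a non-antagonistic fungus. For the ash pathogen, self-pairing removes nearly half the growth and an inactive neighbor about 15–30%. Find your own baselines before crediting an endophyte.
3. Before the lone colonies reach the edge, average the radius pointing at the neighbor with the two lying 45° from it. Calculate inhibition as 100 × (C − T)/C, with C from the lone colonies and T from the paired ones.
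4. Cut a standard plug of remaining Eutypa from each plate and put it on fresh agar. Two weeks later, divide its growth by that of untreated plugs and multiply by 100. Watch for the endophyte growing out, and keep that separate from pathogen growth.
5. Follow up every zero. Could transferred endophyte or its products be holding living hyphae in check? I would guess that they sometimes do, so test washed, endophyte-free mycelium, or use a viability stain on hyphae you can identify as Eutypa.
6. Plot regrowth against inhibition for each strain, and verify the identity and safety of promising isolates before scaling up. Their extracts will need activity tests of their own.

If everything recovers normally, or confirmed killing rises with inhibition, send the six that most exceed your baselines. Otherwise, send your chemist a mixture of confirmed killers and the best reversible inhibitors.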